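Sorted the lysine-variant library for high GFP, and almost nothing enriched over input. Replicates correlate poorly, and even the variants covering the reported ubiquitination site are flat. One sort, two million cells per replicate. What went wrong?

Most likely, sampling noise swamped the signal. Two million cells through a 5% gate leaves at most 100,000, only ten per variant in a 10,000-member library. Check reads per variant: good input agreement but scattered dropouts after sorting suggests a bottleneck. Aim to collect at least 100 cells per variant per bin, and put all the genomic DNA into PCR.

High GFP may also reflect copy number or integration site. Use single-copy integration and sort four bins on the ratio of GFP to a coexpressed mCherry.

Before resorting, run wild type and the reported-site single mutant individually, with and without MG132. If wild type doesn't brighten, fix the reporter. If it does but the mutant looks like wild type, neighbouring lysines probably compensate, so mutate small clusters or scan the degron. If only the single mutant is stabilized and your library changes many lysines per folded domain, the extra substitutions may be masking its effect, so include singles.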